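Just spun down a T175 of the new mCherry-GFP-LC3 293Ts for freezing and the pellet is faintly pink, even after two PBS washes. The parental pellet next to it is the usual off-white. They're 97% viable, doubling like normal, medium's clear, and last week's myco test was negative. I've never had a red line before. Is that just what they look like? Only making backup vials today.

Yes, that's normal. mCherry is visibly coloured, and 293Ts often express enough to turn a pellet pink. It's inside the cells, so it won't wash off.

Go ahead and freeze as usual, around 2 to 5 million cells per vial in 1 ml of complete medium or serum with 10% DMSO. Cool them in a controlled-rate container at minus 80 °C overnight, then move them to liquid nitrogen.

Note the passage number and the pink pellet in the freezer log, so whoever thaws them knows to expect it.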